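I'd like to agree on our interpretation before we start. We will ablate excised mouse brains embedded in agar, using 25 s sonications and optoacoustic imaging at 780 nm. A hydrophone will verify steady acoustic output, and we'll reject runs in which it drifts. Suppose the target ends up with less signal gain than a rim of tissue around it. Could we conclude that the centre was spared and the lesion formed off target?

Most people would first suspect a faltering transducer, but your hydrophone criterion covers that. The difficulty is that you'd be inferring a history from one final value, in a sample whose transparency changes with treatment. If a response first grows and then shrinks with dose, a low value can mean either very little exposure or a great deal.

In brain at this wavelength, warming strengthens the signal, whereas coagulation can weaken it, probably by scattering light away from the interior. A merely warm rim can therefore overtake a destroyed centre. You might end up realigning a perfectly aimed beam.

So that image alone wouldn't support your conclusion. Go to the full time course, expressed as change relative to a 10 s baseline, and average it in concentric ellipsoidal shells about 0.25 mm thick. A centre that stays flat or climbs weakly and smoothly suggests underheating. One that climbs clearly and then declines before the 25 s are up has probably coagulated, and the outermost shell with an interrupted rise gives a rough boundary. This behaviour isn't reported consistently across laboratories, so confirm it in stained sections before you move the focus.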